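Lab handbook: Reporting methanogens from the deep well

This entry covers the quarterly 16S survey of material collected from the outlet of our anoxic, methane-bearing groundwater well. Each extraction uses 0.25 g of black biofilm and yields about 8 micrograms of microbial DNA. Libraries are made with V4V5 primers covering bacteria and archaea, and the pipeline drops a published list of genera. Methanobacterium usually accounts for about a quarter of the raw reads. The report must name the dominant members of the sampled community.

1. Confirm that the DNA yield is in its usual range. When samples contain very little DNA, methanogen sequences introduced during extraction can form a sizable share and slip past contaminant lists, which mostly cover bacteria. Claims of residence then require sequenced controls that detect archaea. This biofilm yields micrograms, so trace background DNA cannot plausibly supply a quarter of its reads.

2. Run the standard pipeline with the routine batch controls. No additional investigation of Methanobacterium is needed, because it is an abundant taxon in a high-biomass sample.

3. Calculate each dominant genus's share by dividing its reads by the sample total. State whether that total is raw or filtered, because dropping genera raises all remaining percentages.

4. Report Methanobacterium as a dominant member of the biofilm's sequence profile. Its abundance and the DNA yield support that reading, and the water chemistry agrees with it.

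5. File the yield and read counts with the report, so that the next analyst can compare quarters on the same basis.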